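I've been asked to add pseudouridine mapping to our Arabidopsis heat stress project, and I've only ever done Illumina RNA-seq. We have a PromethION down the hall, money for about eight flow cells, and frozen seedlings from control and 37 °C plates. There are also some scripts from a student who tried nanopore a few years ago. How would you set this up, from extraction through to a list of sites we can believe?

I'd use direct RNA sequencing with the SQK-RNA004 kit and PromethION RNA flow cells. Spend six on three biological replicates per condition, one on an unmodified in vitro transcribed (IVT) control, and keep one spare. Skip the student's scripts, which probably rely on the older chemistry's U-to-C basecalling errors. On RNA004 these can be nearly absent at real sites, so don't require them or count C calls as modified. How much mismatch remains varies with sequence and basecaller, so check it at known rRNA sites in your first run.

- Grind about 100 to 200 mg of seedlings per replicate in liquid nitrogen, extract with TRIzol or a plant kit, then DNase treat and clean up. Aim for 30 to 50 µg with A260/230 near 2. Judge integrity from the trace, since chloroplast rRNA lowers RIN.
- Select poly(A) RNA and use about 300 ng per library. Run one sample first, hoping for roughly 10 million reads or more, then process control and heat samples in pairs.
- Make the IVT control from pooled cDNA of both conditions, adding a T7 promoter, so that heat-induced genes are represented. It shows where the caller mistakes ordinary U for pseudouridine.
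- Keep the POD5 files and basecall everything on a GPU with one Dorado version, using sup and the matching pseU model. Align to TAIR10 with splice-aware minimap2, preserving the MM and ML tags, then run modkit pileup with one fixed threshold.
- Score each site as its modified fraction minus the IVT false-positive rate for the 9-mer centred on it. Start by requiring 30 reads per replicate, at least 10% adjusted modification in all three replicates of a condition, and a well-covered IVT position below about 5%. Treat sites under 20% as tentative. Exclude SNPs, and check known sites in residual rRNA as positive controls.
- Test heat effects with a beta-binomial model across replicates, requiring an FDR below 5% and a change of at least 10 percentage points. Only compare sites covered in both conditions, or induced genes will look newly modified.

Validate 10 to 20 sites by targeted bisulfite sequencing or CMC primer extension, so save RNA from every prep. Reserve high confidence for independently supported sites, since replicates share the caller's errors. If you mainly need low-abundance transcripts, BID-seq on Illumina may be the better main method, given your experience, with nanopore as confirmation. Before spending a flow cell, confirm HSP101 induction by qPCR.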